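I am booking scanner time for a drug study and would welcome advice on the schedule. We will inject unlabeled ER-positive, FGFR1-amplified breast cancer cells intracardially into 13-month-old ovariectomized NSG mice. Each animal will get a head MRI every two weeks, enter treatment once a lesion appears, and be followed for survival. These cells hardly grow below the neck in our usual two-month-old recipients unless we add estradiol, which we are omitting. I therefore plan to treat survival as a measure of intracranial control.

Add chest, abdominal and hindlimb imaging before you book. At this age, mice can support extensive ER-positive disease outside the brain despite ovariectomy and no estradiol. Head MRI would miss it, and you could attribute systemic deaths to failed brain treatment.

Make brain lesion growth your primary outcome, and define humane endpoints for body burden. Necropsy every mouse, record why it left the study, and confirm MRI findings with blinded counts in spaced brain sections.

First run an age-matched pilot to learn whether brain lesions appear early enough to treat and whether old mice tolerate the drug. This matters because the evidence comes largely from one line. If you also want to separate age from hormone effects, include intact aged mice and young ovariectomized mice with and without estradiol.

Then inject N = k/(s × p), where k is the desired enrollment, s is survival to enrollment, and p is MRI-detectable incidence among survivors. Reserve several months of scanning, and expect age alone to remove roughly a third.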